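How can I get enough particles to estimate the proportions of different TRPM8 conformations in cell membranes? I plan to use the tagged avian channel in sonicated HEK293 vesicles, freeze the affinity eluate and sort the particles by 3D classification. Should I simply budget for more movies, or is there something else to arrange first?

Arrange a size exclusion run first. Classification needs clear particle images, and these vesicles give poor signal-to-noise after affinity capture alone, making state assignments unreliable. The column markedly improves contrast and spreading for avian TRPM8, though exactly why is still open. It leaves conformational heterogeneity for you to classify.

Concentrate to 0.5 ml, spin at 10,000g for 2 minutes at 4 °C, and run the supernatant on Superose 6. Keep the void peak, reduce it to about 30 µl and freeze at once. Collect your movies from those grids.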